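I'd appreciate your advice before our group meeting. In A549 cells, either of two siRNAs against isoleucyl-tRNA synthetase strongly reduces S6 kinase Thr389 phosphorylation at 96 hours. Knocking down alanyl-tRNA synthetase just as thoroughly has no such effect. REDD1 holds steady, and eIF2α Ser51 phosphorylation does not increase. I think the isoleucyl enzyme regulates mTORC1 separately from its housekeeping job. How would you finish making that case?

First find out how much protein these cells make. Your blots would be compatible with losing well over half of synthesis, since neither marker reads a rate. The alanyl knockdown may simply leave translation intact.

At 96 hours, label both knockdowns and non-targeting controls with [³⁵S]methionine/cysteine for two hours in complete medium with serum. For background, add 100 µM cycloheximide to extra wells 30 minutes beforehand. Normalize acid-precipitable counts to cell number and compute (knockdown − background)/(non-targeting − background). Include Raptor siRNA to gauge how much decline mTORC1 loss itself causes.

If synthesis is down, bracket the shortfall with cycloheximide doses maintained for the entire 96 hours, changing drug and medium every day. Do likewise with lactimidomycin. Compare phosphorylated over total S6 kinase and show both signals, as prolonged treatment can deplete the total.

If the drugs mimic your siRNAs, the housekeeping job could account for the effect. If they don't, you can argue against general inhibition, although you must still distinguish a separate function from selective loss of a regulator. For the meeting, say that synthesis has not yet been measured.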